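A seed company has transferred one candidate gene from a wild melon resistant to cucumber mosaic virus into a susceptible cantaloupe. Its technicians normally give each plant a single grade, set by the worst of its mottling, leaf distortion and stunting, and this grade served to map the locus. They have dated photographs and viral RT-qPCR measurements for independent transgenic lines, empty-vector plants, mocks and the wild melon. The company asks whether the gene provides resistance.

Question 1. Why might the usual grade give the wrong answer?

It reports only the worst symptom. A gene separated from the rest of the donor's defenses may suppress one symptom and remove nine-tenths or more of the virus while another symptom hardly changes. The grade would then barely move.

Question 2. How should the technicians analyze their material?

They should code the photographs and score mottling, distortion and stunting separately at each date, from 1 for absent to 5 for severe throughout, against same-line mocks. Each symptom is compared with infected empty-vector plants by Mann–Whitney tests, corrected for multiple comparisons. Control load divided by line load gives the fold reduction. Since the evidence for split responses comes from another system, they must check which symptoms track load in melon.

Question 3. Suppose independent lines repeatedly have less virus and less mottling, but remain distorted, unlike the wild melon. What follows?

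The gene confers resistance with incomplete protection, and matching the donor is unnecessary. Less mottling with unchanged load would instead suggest tolerance.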